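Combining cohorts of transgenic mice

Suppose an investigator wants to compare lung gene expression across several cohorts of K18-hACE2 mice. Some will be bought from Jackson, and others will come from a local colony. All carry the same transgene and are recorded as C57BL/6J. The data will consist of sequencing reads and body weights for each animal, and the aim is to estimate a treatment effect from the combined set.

A shared label does not establish a shared genotype. C57BL/6J lacks part of the redox gene Nnt, yet entire Jackson-derived K18-hACE2 cohorts can express the supposedly missing exon 9. A background difference can therefore pass for a treatment effect.

Unless both parents are verified deletion homozygotes, type the animals with a PCR that distinguishes both alleles, alongside known intact and deleted controls. Tabulate the results by source and treatment before pooling. Where genotype varies independently of treatment, include it as a covariate. Where the two coincide, report the comparison as confounded.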